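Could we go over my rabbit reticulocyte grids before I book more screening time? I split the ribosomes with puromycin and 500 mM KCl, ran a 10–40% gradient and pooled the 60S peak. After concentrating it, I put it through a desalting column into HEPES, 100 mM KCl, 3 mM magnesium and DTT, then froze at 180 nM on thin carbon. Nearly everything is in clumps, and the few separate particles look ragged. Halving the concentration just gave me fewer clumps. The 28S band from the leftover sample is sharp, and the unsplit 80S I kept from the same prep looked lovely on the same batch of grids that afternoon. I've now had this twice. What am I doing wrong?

My best bet is the desalting step, because it removes all the sucrose. Free 60S can clump and partly unfold without it, possibly at the air–water interface, even on carbon. The rRNA still runs as a sharp band, and intact 80S tolerates sucrose-free buffer, so your control largely clears the grids but not the buffer.

Skip the column. Dilute the pool sixfold in HEPES, magnesium and DTT to finish at 12% sucrose and about 100 mM KCl. A pool at 25% sucrose and 500 mM KCl needs 9.4% and 20 mM in the diluent. Concentrate to about 2 µM, then dilute tenfold into sucrose-free buffer just before plunging. The resulting 1.2% sucrose is a starting point, so screen either side for clumping and contrast, alongside a desalted portion.

The next suspect is the concentrator, as clumps formed at the membrane would survive dilution. Use short, gentle spins with mixing, or pellet and resuspend slowly. Either way, clear at 20,000 g for 10 minutes and remeasure A260 before freezing.

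High salt also displaces magnesium and polyamines, loosening rRNA. If clumps persist, keep about 5 mM magnesium through splitting and the gradient, and get out of high salt promptly. Keeping the sucrose, try HEPES, 100 mM potassium acetate, 7.5 mM magnesium acetate, 0.5 mM spermidine and DTT, warming some at 37 °C for five minutes to encourage refolding. Don't go much higher, since excess magnesium or spermidine also aggregates subunits.

Before booking, check samples by negative stain from the pool, after concentration and after dilution or desalting, to see where the trouble starts. Damage during plunging will only show in ice.

If the pool is already ragged, shorten the splitting incubation and run the gradient in 300 mM KCl, checking that the subunits still separate.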